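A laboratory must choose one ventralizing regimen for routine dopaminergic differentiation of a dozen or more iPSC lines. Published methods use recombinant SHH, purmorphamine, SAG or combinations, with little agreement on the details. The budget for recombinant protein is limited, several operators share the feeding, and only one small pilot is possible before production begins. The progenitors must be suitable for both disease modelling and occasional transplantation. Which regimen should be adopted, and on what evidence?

Adopt purmorphamine alone, starting at 2 µM and provisionally on days 1 to 16, alongside dual SMAD inhibition and CHIR99021. It is inexpensive, avoids variation between protein lots and has a record in transplantation.

The strongest support comes from Jun Takahashi's group in Kyoto, whose iPSC protocol uses about a week of purmorphamine without recombinant SHH. Those progenitors functioned in parkinsonian monkeys (Kikuchi and colleagues, 2017), and the approach reached a clinical trial, although it also included CORIN sorting. SHH plus purmorphamine (Kriks, 2011) and SHH alone (Nolbrant, 2017) also produce functional grafts. These protocols differ in too many other ways to establish a best agonist, so cost and consistency should decide. SAG is a reasonable substitute if purmorphamine precipitates or proves toxic.

Continuing purmorphamine beyond the first week costs little and can raise the EN1-positive fraction even when FOXA2 is already widespread. The gain may differ without SHH protein, and any benefit to grafts is unproven.

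Use the pilot to test three lines, including the most difficult, with 1 µM purmorphamine, 2 µM purmorphamine, and 2 µM plus 100 ng/mL SHH C24II as the benchmark, all through day 16. Add a fourth arm stopping 2 µM purmorphamine on day 7. Have two operators each run all twelve combinations, holding density, medium and CHIR constant. On day 16, measure yield, FOXA2/LMX1A and EN1/LMX1A coexpression, and OTX2. Set the criteria beforehand, for example at least 70% double-positive cells and a result within ten percentage points of the benchmark, and choose by the worst line's performance, letting EN1/LMX1A decide the duration. Pay for SHH only if it clearly rescues a line.

In production, low FOXA2 with persistent PAX6 indicates inadequate ventralization. Good FOXA2 with poor EN1 calls for checking that purmorphamine was not stopped early and adjusting CHIR or FGF8, and CHIR is the setting most likely to need tuning between lines. Buy one lot of purmorphamine, freeze single-use aliquots, add it to warm medium and give everyone the same feeding volumes and times.

Bank progenitors on day 16 and mature a sample to confirm TH/FOXA2 neurons by about day 45. Before a transplantation study, graft a few animals from the intended batch, since progenitor markers predict graft quality imperfectly.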